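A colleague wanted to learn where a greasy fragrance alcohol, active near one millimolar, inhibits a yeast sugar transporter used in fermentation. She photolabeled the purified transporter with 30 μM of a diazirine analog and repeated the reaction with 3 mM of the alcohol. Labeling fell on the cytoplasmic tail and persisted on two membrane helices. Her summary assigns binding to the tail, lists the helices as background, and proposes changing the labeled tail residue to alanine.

The helices should be listed as unresolved. If the alcohol's dissociation constant is near 1 mM, 3 mM will displace little of an analog that binds far more tightly. Both molecules could also occupy one cavity. Evidence on how often this hides real sites is thin, so she should test these directly.

She should label at 3, 10, 30 and 100 μM and plot each peptide's modified peak area as a fraction of modified plus unmodified area. Early labeling that flattens favors a pocket, whereas a steady climb puts the site last. She should then replicate the competition with the least probe she can quantify. A helix that saturates reproducibly but stays unprotected deserves mutagenesis if a structure, simulation or functional result supports it.

Protection does favor the tail, unless a tailless transporter is still inhibited.

Changing only the labeled residue could miss a pocket one or two helical turns away. She should dock both compounds in the inhibited conformation, mutate the lining, and measure uptake with and without the alcohol.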